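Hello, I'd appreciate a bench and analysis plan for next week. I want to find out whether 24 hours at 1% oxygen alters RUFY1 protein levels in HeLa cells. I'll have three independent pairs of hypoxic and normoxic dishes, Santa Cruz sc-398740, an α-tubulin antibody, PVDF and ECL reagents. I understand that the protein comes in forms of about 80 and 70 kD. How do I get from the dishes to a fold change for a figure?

The natural approach is to add the 80 and 70 kD signals and call the result total RUFY1, or to plot them as two isoforms. Both are wrong with your antibody and cells. In HeLa lysates, sc-398740 picks up the long isoform at about 80 kD, but its 70 kD band is non-specific, and knocking down RUFY1 does not remove it. A constant background in both conditions would make any response to hypoxia look smaller than it is. Leaving that band out is the most important part of this plan.

1. Lyse each dish in RIPA containing protease inhibitors, keeping it on ice for 30 minutes.
2. Clear the lysates at 16,000 × g for 10 minutes and assay their protein content.
3. Load equal protein, with each hypoxic sample next to its normoxic partner. Run the SDS-PAGE far enough to separate 80 from 70 kD cleanly.
4. Transfer to PVDF and block in 10% skim milk overnight.
5. Apply sc-398740 for 2 hours at room temperature in PBS with 0.05% Tween 20, then wash.
6. Apply HRP secondary for 1 hour in the same buffer at the same temperature, and wash again.
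7. Develop by ECL and save an unsaturated exposure. Probe for α-tubulin as your loading control.
8. Outline only the 80 kD RUFY1 band, subtract nearby background, and divide by that lane's α-tubulin.
9. Divide each hypoxic value by its paired normoxic value.

HeLa cells do contain the short isoform, in smaller amounts than the long one, but this blot does not measure it. Show the three ratios and their mean under the heading "Long-isoform RUFY1, hypoxia/normoxia," and state in the legend that the non-specific 70 kD band was excluded.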